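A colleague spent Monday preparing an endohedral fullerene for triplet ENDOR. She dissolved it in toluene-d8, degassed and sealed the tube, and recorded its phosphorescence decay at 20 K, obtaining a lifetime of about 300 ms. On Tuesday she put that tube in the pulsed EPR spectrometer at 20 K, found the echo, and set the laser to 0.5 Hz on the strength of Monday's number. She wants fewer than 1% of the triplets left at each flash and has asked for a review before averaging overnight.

Her setting is sound, and the run can go ahead.

With a triplet this slow, the thing to check is where the lifetime came from. Trouble can arise when a value obtained in protonated solvent is used to time an experiment in deuterated solvent. Intrinsic and matrix decay rates add, and when they total only a few per second, removing around 1 s⁻¹ by deuteration lengthens the lifetime noticeably. That can happen even if the chromophore contains no hydrogen.

Here, however, the phosphorescence came from the very tube now in the spectrometer, already in toluene-d8 and at the same temperature. Whatever that solvent contributes is included in her 300 ms. Scaling the number up would count the effect twice, so the ordinary calculation applies.

1. Take τ = 0.30 s as measured, since the matrix, isotopic composition and temperature all match the EPR conditions.

2. Set the tolerated surviving fraction to r = 0.01, as she specified.

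3. Calculate the highest acceptable repetition rate from f ≤ 1/[τ ln(1/r)]. This gives 1/(0.30 × 4.6), or about 0.72 Hz.

4. Compare her setting with that limit. At 0.5 Hz the flashes are 2 s apart, and the fraction surviving is exp(−2/0.30), or a little over 0.1%. She is comfortably within her tolerance.

5. Make the quick check that precedes any long acquisition by halving the rate and confirming that the echo per shot stays the same. Then return to 0.5 Hz and start averaging.

6. Record the lifetime with its conditions, stating that it was measured by phosphorescence in toluene-d8 at 20 K, so that the next user knows where it applies.

She needs neither a protonated comparison sample nor an additional lifetime measurement to choose tonight's laser rate.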